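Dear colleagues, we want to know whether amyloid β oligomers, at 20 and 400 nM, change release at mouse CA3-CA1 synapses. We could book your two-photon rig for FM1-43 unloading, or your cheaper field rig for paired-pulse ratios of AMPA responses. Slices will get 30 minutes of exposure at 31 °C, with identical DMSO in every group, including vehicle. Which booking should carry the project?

Solvent effects would be most people's first thought, but matched DMSO takes care of those. What separates your options is that one observes release directly, while the other infers it from a later step that is also exposed to the peptide. A downstream signal is a fair guide only while the steps in between stay constant.

For the ratio, the step in between is the AMPA receptor. Release can rise at 20 nM, which should lower the ratio, and fall at 400 nM, which should raise it. If oligomers desensitize resting receptors, the second response may escape its usual extra desensitization, biasing the ratio upward. You might then miss the low-dose increase and describe amyloid as purely depressant. This masking has not been replicated, and reports conflict on whether desensitization ordinarily lowers the ratio, so check it in your preparation.

Book the two-photon rig, and compare unloading rates at each dose with vehicle, because an unchanged ratio could not rule out changed release. Use any spare field sessions for supporting evidence. Keep 100 µM cyclothiazide, which blocks desensitization, on treated and vehicle slices alike, and record pairs at 25 and 50 ms before and after exposure. Run time-matched slices without cyclothiazide to distinguish its own effects from drift.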